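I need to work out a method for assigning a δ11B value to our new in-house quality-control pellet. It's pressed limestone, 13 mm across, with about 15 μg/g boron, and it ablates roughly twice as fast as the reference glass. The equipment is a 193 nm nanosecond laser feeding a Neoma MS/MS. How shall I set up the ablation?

Two materials that respond differently tempt me to optimise each separately. But every setting I change for just one is a chance for their biases to stop cancelling, and an error in an assigned value gets passed on to all its users.

I could widen the pellet's beam for precision. On the Neoma that inflates δ11B, the opposite of what plasma loading predicts, so good sessions would later seem to read low. Or I could narrow it to balance ablated mass, as helped on older machines. Here that only sacrifices signal, because equal diameters do best even at this difference in ablation rate.

Both materials will therefore get 70 μm spots at 4.5 J/cm² and 12 Hz. I want about 40 mV of 11B on 10^11 Ω amplifiers, and will move both to 80 μm if necessary. Before assigning anything, I'll require an established carbonate pellet, run at that same diameter, to agree with its accepted value.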